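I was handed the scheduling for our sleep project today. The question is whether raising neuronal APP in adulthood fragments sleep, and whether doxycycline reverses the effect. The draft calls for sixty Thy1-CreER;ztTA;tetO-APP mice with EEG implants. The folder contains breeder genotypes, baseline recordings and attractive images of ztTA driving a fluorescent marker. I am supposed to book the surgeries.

Unchanged sleep would tell me nothing if these mice never make extra APP. Those images cannot reassure me, because ztTA can drive a reporter yet leave tetO-APP silent under neuronal CreER. I will assume endogenous levels for now and start breeding ROSA-LNL-tTA, which should roughly double or triple total APP. That preference rests on one laboratory's work, so I want about four induced triples checked with human-specific 6E10 beside a positive lysate, then quantified against nontransgenics with Y188. I will book surgeries once the complete cross shows expression.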